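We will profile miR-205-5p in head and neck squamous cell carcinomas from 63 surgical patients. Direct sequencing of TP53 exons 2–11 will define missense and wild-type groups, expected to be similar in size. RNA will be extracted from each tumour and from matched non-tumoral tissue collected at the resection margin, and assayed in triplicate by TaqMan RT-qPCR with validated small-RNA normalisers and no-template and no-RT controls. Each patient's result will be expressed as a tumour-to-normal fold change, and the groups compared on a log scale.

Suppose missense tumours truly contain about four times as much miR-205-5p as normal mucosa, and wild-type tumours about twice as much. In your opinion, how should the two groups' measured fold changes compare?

Bulk RT-qPCR averages over the cells sampled, so tumour cells in a margin raise the baseline only in proportion to the RNA they contribute. Tissue taken as non-tumoral should contain few. Even if tumour supplied 5% of the RNA in every margin, the fold changes would be roughly 3.5 and 1.9, preserving most of the contrast. Both groups are sampled alike, and hiding their difference would take heavy, widespread infiltration.

The measured fold changes should therefore centre near fourfold for missense tumours and twofold for wild-type tumours. That is a difference of about twofold between groups, or one log2 unit (one cycle in ΔΔCt), with individual patients scattered around those values.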